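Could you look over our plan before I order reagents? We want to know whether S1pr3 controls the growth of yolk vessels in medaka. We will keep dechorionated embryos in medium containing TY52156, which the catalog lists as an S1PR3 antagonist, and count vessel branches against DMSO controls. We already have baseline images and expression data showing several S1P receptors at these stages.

Your embryos are fish, but that catalog entry describes mammalian receptors. In zebrafish, limited evidence indicates that bath TY52156 (100 µM) selectively blocks S1pr1, VPC23019 (50 µM) blocks at least four subtypes, and JTE013 (50 µM) fails to rescue S1pr2 overexpression. Medaka may differ again, so establish your own assignments.

Inject each medaka receptor's mRNA separately into one-cell embryos, titrating to a reproducible defect. Split every group between candidate antagonists and vehicle, then count affected embryos. Use a drug and dose that rescue only S1pr3 overexpression, and confirm any branching result genetically.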